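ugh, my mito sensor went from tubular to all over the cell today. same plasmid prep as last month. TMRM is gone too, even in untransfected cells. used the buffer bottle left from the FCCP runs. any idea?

Leftover FCCP in that bottle is my bet. Losing TMRM in untransfected cells points away from the plasmid, and FCCP clings to plastic and collapses the potential that drives import.

Take two untouched dishes, load with about 20 nM TMRM, and compare fresh buffer in a new container with the suspect buffer. Signal lost within minutes in only the old buffer settles it. If both are dark, try fresh TMRM and check cell health.

Brief uncoupling shouldn't release sensor already in the matrix. After hours, unimported protein builds up, but after minutes you may be seeing fragmented mitochondria or a pH-dimmed sensor against background.

Replace the bottle and any shared tubing, and use fresh cells, since clean targeting can take a day to return.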